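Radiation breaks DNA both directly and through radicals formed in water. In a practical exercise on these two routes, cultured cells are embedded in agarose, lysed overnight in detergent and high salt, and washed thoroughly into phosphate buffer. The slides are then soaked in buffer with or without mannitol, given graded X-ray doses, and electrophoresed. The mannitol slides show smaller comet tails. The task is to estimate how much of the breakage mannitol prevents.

Before comparing comets, consider what the scavenger was applied to. Living cells can suffer DNA damage from a compound that protects isolated DNA. Lymphocytes given carboxy-PTIO, for instance, can score around 60% damage with or without cold plasma, concealing any protection. The effect is not seen in every cell type or assay, so work on intact cells needs its own unexposed, scavenger-only check.

Here, lysis came before the mannitol. The slides carry nucleoids, stripped of membranes, metabolism and most proteins, and no living cell remains to be injured. The standard comparison therefore applies.

Plot percentage tail DNA against dose for both series, and fit straight lines over the range below saturation. The fraction of breakage prevented is one minus the ratio of the mannitol slope to the buffer slope. Average this over at least three independent preparations.

The result estimates the share of breaks due to radicals that this mannitol concentration can intercept, chiefly hydroxyl radicals. It describes nucleoids, and a chemically different scavenger should be used to confirm the assignment.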